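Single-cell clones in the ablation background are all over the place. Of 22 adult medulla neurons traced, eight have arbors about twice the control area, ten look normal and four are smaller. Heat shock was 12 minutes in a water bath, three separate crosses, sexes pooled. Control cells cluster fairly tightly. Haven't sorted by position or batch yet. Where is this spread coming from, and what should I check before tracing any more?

My best bet is uneven ablation, with neurons beside a gap expanding while those with intact neighbors stay normal. The tight controls argue against tracing noise, provided they were processed alongside. I'd check these in order of likelihood.

1. Local ablation may vary. Plot arbor area against surviving neighbors or distance to the nearest gap. Large arbors beside gaps would support this, and local loss then becomes your explanatory variable. If the heat shock also triggers ablation, small timing differences could matter a lot. Normal arbors beside gaps may mean the neighbors went too late, since removal by hid can take days in the pupal brain. In that case, compare the neighbors' membrane signal with stage-matched controls while the arbors are growing, and try an earlier driver if much remains.

2. Crosses may differ in genotype, temperature or age at heat shock. If the normal cells come from particular vials or brains, confirm that those animals carried the effector and actually lost cells. Use 4 to 6 hour egg collections and submerge vials equally. Check sex too, especially with X-linked transgenes.

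3. You may be mixing positions or subtypes. Compare layer targeting and dorsoventral and anteroposterior location with controls. Edge cells or cells that lost their partners could explain the small group, as could sick cells, so look for beading and effector expression.

4. Some large arbors may be two cells, which a near doubling should make you check. Confirm one soma and one cell body fiber for each of the eight. If you find doublets, shorten the shock to about 8 minutes, provided it only controls labeling.

5. Tilt or compression can distort projected area. Measure in the plane of the layer and count columns covered, which also corrects for a shrunken medulla.

Start with the doublet check, then plot all 22 by brain, cross, position and sex where known. Large and normal cells within one brain point to a local cause, whereas whole brains shifting together suggest genotype or batch. With 22 cells, treat patterns as leads.

If nothing sorts, add an independent marker for the ablated population and use MultiColor FlpOut to separate neighbors. Keep all three size groups, and use the animal as your replicate.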